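Uniform attractant controls can drift outward

Human neutrophils in collagen droplets drift slightly outward even when equal attractant is added to the gel and the medium. Subtracting this uniform control from the response to an outward gradient therefore lowers your estimate of chemotaxis and could hide a weak response.

One possible explanation, not established, is that collagen adsorbs attractant and creates a weak outward gradient. Subtraction would then remove real chemotaxis. Alternatively, moving cells may drift without any gradient, because of droplet geometry or fiber alignment, and subtraction would then be correct. Attractant-free cells show no preferred direction, but they barely move, so they cannot distinguish these explanations.

The drift occurs with 100 ng/ml IL-8 or 10 nM fMLP in 10 µl droplets of 1.5 mg/ml bovine collagen I, with attractant present during 25 minutes of gelation. Whether it extends to other doses, equilibration times, matrices, cells or geometries is not established.

The following design is workable, though it has not been shown to be more accurate than subtraction.

First, prepare four conditions from the same cells, with attractant in the medium only (gradient), both compartments (uniform), the gel only (reversed) and neither (baseline). Use the same concentration wherever you add it.

Second, track cells for 20 minutes immediately after adding medium, keeping the frame interval and analysis window identical across conditions. Calculate speed and outward velocity, which is the mean change in distance from the droplet center per unit time.

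Third, compare uniform and baseline speeds to test whether the attractant raises speed. This comparison holds under either explanation.

Fourth, judge direction against the baseline and reversed droplets, and report the uniform drift separately. Expect inward movement in reversed droplets, less distinctly with fMLP. An outward bias cannot produce this reversal, so it shows that direction follows the attractant.

To check whether the drift matters in your system, compare outward velocities in uniform, baseline and gradient droplets within each of several donors. If the drift is consistently negligible beside the gradient response, the usual subtraction is fine. Otherwise, report both gradient minus baseline, which may overstate chemotaxis, and gradient minus uniform, which may understate it. This check shows how large the drift is, but not what causes it.

If the outward gradient response clearly exceeds the uniform drift at similar cell speeds, conclude that the cells chemotax, because subtraction is then a valid test under either explanation. If your conclusion depends on which control you subtract, claim chemotaxis only if reversed droplets show consistent inward movement, and otherwise report it as unresolved.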